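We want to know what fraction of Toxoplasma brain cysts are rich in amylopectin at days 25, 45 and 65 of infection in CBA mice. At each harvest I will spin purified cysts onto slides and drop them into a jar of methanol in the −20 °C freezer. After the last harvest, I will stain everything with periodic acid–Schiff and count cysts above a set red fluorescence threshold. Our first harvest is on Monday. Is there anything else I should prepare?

You would probably report too few amylopectin-rich cysts, because methanol fixation and storage dim the fluorescence, even though the trend across harvests should survive. Alcohol protects soluble glycogen, but amylopectin granules are already insoluble in water.

For Monday, prepare 4% paraformaldehyde in phosphate-buffered saline (PBS). Fix each slide for 30 minutes, then keep it in PBS at 4 °C until staining. Handle all three harvests alike. Nobody has established how long such slides keep, so split one preparation and compare brief storage with your full 40-day wait.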